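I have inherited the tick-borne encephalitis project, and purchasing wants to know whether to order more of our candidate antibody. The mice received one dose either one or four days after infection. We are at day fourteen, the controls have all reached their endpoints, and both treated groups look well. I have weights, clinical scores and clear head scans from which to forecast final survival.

I would see these same data if the antibody had only bought time, so I cannot forecast high survival yet. Neurotropic virus can rebound two to three weeks after a dose and kill beyond two months, despite intact immunity. I will book months of follow-up, keep scanning the injection site, spine and brain, and finish with quantitative RT-PCR. I expect day one to beat day four, but will score them separately. The relapse evidence comes largely from lyssaviruses and varies by lab, so I must check whether it holds for our virus.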